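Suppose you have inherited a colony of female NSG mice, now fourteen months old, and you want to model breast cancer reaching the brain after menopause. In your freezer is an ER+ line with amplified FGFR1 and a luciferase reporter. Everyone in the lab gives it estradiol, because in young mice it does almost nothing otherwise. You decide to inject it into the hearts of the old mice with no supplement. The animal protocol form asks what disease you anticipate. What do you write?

Write that you anticipate metastases outside the brain in most or all animals, and brain metastases in many. If you were about to put "minimal burden," you were treating estrogen dependence as something the cells carry unchanged into any mouse. An aged host can support growth that a young one cannot.

Could old ovaries be supplying the hormone? Take them out, and disease can progress much the same in both brain and body. We don't know why age permits that extracranial growth. Other tissues still make estrogen, so please don't claim complete independence.

Now build the experiment accordingly. Keep some old mice intact and ovariectomize others. Add young ovariectomized groups with and without estradiol, so you can tell age from hormone supply. Measure head and body separately for several months, and verify the sites after dissection. Above all, set humane endpoints for systemic burden, because a mouse may reach them while you are still waiting on its brain lesions. These expectations rest mostly on a single line, so try yours in a small aged cohort first.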